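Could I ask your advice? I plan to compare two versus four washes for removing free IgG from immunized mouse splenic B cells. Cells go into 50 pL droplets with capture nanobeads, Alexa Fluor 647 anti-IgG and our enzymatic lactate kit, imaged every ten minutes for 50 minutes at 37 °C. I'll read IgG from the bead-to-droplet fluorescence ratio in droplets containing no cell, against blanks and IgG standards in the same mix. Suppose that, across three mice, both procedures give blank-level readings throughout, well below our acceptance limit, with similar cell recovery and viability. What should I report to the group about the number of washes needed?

Your conclusion depends on whether a blank-level ratio really means little free IgG, so the first thing to consider is the shape of the bead response. At very high concentrations, IgG saturates the capture sites and ties up the fluorescent antibody in solution, which can bring the ratio back towards blank. That would take a large excess over your reagents, though. Splenic cells carry limited free antibody, and two washes dilute it enormously. Four would dilute it much further, so it is hard to see both procedures landing at blank level in all three mice through saturation.

The lactate kit could also matter if its enzymes, cofactors or coloured product weakened binding or interfered with Alexa Fluor 647. But your standards are in the same mix, so their response shows whether IgG is detectable under those conditions. Cell-free droplets also lack the ongoing lactate production that might change the chemistry around a cell. A small amount of IgG could sit below detection, but the readings are well under your acceptance limit, which is the level you need to resolve.

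Then there is whether empty droplets fairly represent the carryover. They sample the same suspending liquid as occupied ones, including any antibody secreted between the last wash and encapsulation. They won't report IgG bound to cells, but you are asking about free IgG. Slow capture is an unlikely hiding place too, since diffusion across a 50 pL droplet is quick and the readings stay flat for 50 minutes. With similar recovery and viability, neither procedure has a compensating advantage in cell quality.

I would tell the group that two washes are sufficient for this preparation and assay: across three mice, free IgG was indistinguishable from blank and well below the acceptance limit, and four washes gave no measurable benefit. I am confident in that reading, which doesn't claim that two is the minimum or that the remaining traces are identical. Adopt two washes, with no further experiment needed.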